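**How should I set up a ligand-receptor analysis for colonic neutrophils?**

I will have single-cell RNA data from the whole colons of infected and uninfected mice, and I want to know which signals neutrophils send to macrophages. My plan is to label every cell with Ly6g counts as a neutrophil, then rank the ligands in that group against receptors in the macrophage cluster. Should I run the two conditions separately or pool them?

**Best answer:** Run them separately, but change the neutrophil labels first, because the whole ranking depends on them. Mouse distal colonocytes carry abundant Ly6g RNA of their own, even without infection. Your rule would put those cells in the sender group, and the software would present epithelial ligands as messages from neutrophils. It would also give you an apparent neutrophil population in healthy colon, where real neutrophils are scarce.

Cluster all the cells, then identify the neutrophil cluster by Csf3r and Cxcr2. Identify epithelial clusters by Epcam, Krt8 and Krt18. A cluster that expresses those three genes and lacks the neutrophil markers belongs with the epithelium, however much Ly6g it contains.

Expect the uninfected samples to contribute few neutrophils after relabelling. Don't top up that group with other Ly6g-positive cells to meet the software's minimum cell number. Use the Csf3r- and Cxcr2-expressing cluster as your sender population, and rank its ligands in each condition that has enough of those cells.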